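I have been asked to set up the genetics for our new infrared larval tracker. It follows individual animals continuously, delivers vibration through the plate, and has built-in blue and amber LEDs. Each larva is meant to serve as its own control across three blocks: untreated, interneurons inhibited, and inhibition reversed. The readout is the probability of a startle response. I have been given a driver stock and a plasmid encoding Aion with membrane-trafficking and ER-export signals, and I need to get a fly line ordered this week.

The natural first move is to pick 20×UAS for maximum inhibition and trust the paired design to handle everything else. But pairing cannot reveal a defect present in all three blocks. This opsin reaches the membrane more efficiently than its parent, so it needs less expression, and too much could blunt startle from the outset. The tracker might show a tidy drop and recovery in an animal that was never normal.

I will order 5×UAS pUAST-attB at attP2 and leave out Syn21 to be cautious. My first run will use infrared only, with screens and indicator lights covered. It will compare dark-reared, retinal-fed larvae with both parental controls and siblings raised without retinal. If startle is abnormal, I will look for light leaks and then reduce expression. I will move up only if startle is normal and blue light does too little.

I know of this problem only in a nociceptive circuit, so I cannot predict its size here. Once the baseline passes, I will check duration and amber reversal in separate groups.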